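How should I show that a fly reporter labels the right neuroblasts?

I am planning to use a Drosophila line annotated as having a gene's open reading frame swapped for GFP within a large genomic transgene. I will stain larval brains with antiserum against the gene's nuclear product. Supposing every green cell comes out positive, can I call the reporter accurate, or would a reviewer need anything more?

Two channels provide independent evidence only when they detect different molecules. A construct annotated as a swap may still encode a bit of the original protein attached to GFP, and if your antiserum recognizes that product, misplaced expression will co-stain perfectly. This is documented for a mouse retinal BAC reporter, which makes it worth checking in your flies.

Start by sequencing across the junction, with primers in the 5′ untranslated region and GFP. Translate it and look for residues shared with the immunogen. Then stain reporter and nontransgenic brains side by side, skipping anti-GFP. Cytoplasmic signal tracing the green cells is suspicious, but purely nuclear signal doesn't clear you, since a fusion could be nuclear too.

While that is unresolved, use a separate neuroblast marker with the antiserum in nontransgenics and with GFP in stage-matched reporters. At two stages, compare the proportion of labeled cells that are marker-positive and the proportion of marker-positive cells labeled. Give the reviewer those figures as evidence about populations, and hold back the overlap until the antiserum is cleared.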